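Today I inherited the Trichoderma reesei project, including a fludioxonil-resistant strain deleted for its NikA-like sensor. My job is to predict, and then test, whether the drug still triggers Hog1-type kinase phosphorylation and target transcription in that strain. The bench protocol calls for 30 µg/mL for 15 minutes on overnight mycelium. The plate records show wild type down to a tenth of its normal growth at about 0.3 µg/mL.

My instinct is to predict no response, but 30 divided by 0.3 puts us at 100 times the IC90. That much drug may enter the pathway without the sensor, so partial activation is plausible despite resistance.

I will treat both strains with vehicle and 0.3, 3 and 30 µg/mL, scoring each against its own control. I expect a flat mutant at the lower two doses, although plate values and other fungi are only rough guides. My verdict on the sensor will come from the lowest doses that clearly activate wild type.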